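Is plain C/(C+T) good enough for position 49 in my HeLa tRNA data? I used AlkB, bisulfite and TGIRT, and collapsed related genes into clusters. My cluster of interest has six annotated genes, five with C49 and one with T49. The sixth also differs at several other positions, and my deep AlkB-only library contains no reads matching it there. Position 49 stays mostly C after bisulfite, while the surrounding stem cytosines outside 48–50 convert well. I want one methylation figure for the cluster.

Yes, it is. Pooled retention becomes misleading when an expressed member has a modified U at the site, typically acp3U around position 20, which survives AlkB and can be copied so that it looks like C. Your only T49 gene contributes no detectable transcripts, judging by its other distinguishing bases. The molecules you are counting therefore all encode C.

Divide the C count by the C plus T count for each replicate and report that as m5C49, together with the conversion background. No adjustment for the silent gene is needed. Position 49 is an established site, and good conversion nearby supports the call.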